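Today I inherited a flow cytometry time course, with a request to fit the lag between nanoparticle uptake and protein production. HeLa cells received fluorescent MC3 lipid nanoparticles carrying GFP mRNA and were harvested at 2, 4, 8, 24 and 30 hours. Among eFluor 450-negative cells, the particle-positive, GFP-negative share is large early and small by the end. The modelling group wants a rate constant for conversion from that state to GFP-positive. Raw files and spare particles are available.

Each point in a series like this comes from a different well, and describes whichever cells survived, were harvested and passed the gates. Within a couple of hours, lipid nanoparticles can leave some cells damaged, full of particles and nearly unable to express. About half of those may pass eFluor 450. If they later disappear, my model will read their loss as conversion. I therefore need to identify the GFP-negative cells before fitting anything.

First, I will remove debris and doublets and overlay treated and untreated scatter at every harvest. A cloud with lower forward scatter and similar side scatter gets its own gate. Then I will back-gate the particle-positive, GFP-negative events to see how many sit there.

Second, I will repeat the series with absolute counts. Unfixed aliquots will spend 15–30 minutes in calcium-containing binding buffer with propidium iodide (5 µg/mL) and titrated Annexin V, at room temperature away from light. I will add more buffer and acquire without washing. If channels conflict, I can use matched wells with unlabelled particles and non-fluorescent cargo.

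Third, I will compare those stains with eFluor 450 on treated cells, since heat-killed controls cannot show that it detects this injury. The mismatch is established only for HeLa cells at 1:2,500, so our staining may do better.

Fourth, I will estimate contamination of the old live gate as h = (d − e)/(1 − e), where d is the damaged fraction of singlets and e is the fraction of singlets the dye removes. Supposing d is 0.30 and e is 0.15, about 18% of that gate is damaged.

Finally, I will fit only stain-negative cells with normal scatter, and supply counts, frequencies, uptake and expression for both populations. Healthy cells may have a real lag, but a falling percentage cannot prove it. If scatter never shifts and the stains agree, I can keep the original gates.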